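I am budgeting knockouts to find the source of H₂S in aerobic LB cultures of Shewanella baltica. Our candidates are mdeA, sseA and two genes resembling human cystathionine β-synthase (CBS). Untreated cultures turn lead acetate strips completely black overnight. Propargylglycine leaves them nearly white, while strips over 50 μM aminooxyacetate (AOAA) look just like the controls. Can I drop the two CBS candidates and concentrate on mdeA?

Keep them for now. MdeA is your likely main producer, but a black control strip cannot reveal an increase, and an increase is what I would expect from AOAA.

Bacterial genes resembling CBS often encode CysK and CysM, which make cysteine from O-acetylserine and sulfide. AOAA targets their cofactor, pyridoxal phosphate. If it slows them while MdeA runs, more sulfide leaves the culture. This can matter even in LB at your dose.

1. Look up both genes' annotated reactions and mark each as a producer or consumer.
2. Repeat the AOAA comparison with an exposure short enough to leave controls light brown. Quantify by methylene blue and divide by cell density.
3. Titrate AOAA, remembering that high doses may inhibit MdeA too.
4. If one candidate is cysK, delete and complement it, then test both strains with and without AOAA.

A rise with either drug or deletion points to a sink, and complementation should undo the deletion's effect. The proposed target rests on indirect evidence from S. oneidensis alone. Finding little further rise in your treated mutant would support it.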